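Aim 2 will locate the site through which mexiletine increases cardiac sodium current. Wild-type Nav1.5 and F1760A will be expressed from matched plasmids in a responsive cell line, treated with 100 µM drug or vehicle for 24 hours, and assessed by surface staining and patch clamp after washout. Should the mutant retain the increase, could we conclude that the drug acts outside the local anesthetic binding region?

Review. The argument treats the loss of one contact as the loss of the site, on the strength of that contact's role in another process. Yet a binding pocket can rearrange as a protein changes state, leaving a drug well held by a neighbouring residue.

F1760 is decisive for acute block, while enhancement probably involves a conformation adopted during trafficking. The outcome you suppose is the expected one, and your conclusion would be a false exclusion. Staining cannot rescue it, because it would examine the same mutant.

Please rebuild the aim around Y1767A. Mexiletine still enhances F1760A current, but produces essentially no increase in Y1767A, which lies in the very region you would be rejecting. Keep F1760A as a secondary comparison. Divide each transfection between treatments, record in about 15 mM sodium from −140 mV with availability verified, and test the construct-by-treatment interaction, nesting cells within transfections. Since binding will not be measured directly, state that a selective loss in Y1767A would support the region's involvement without proving it.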